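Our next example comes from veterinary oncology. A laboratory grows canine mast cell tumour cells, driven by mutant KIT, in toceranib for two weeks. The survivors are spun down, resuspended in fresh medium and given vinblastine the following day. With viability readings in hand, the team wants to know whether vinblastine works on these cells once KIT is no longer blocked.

Measure KIT phosphorylation before you call that block lifted. Changing the medium can leave a kinase inhibited, so even the vehicle wells may still be experiencing treatment. Whether toceranib lingers in these cells needs checking directly.

Collect vehicle-treated cells when vinblastine goes in and when you read the plate. Compare their phospho-KIT/total KIT ratio with those of untreated cells and cells kept in toceranib. If it is back at the untreated level both times, you can say vinblastine acted without KIT inhibition. Otherwise, say only that it acted after washout, with KIT possibly still suppressed.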